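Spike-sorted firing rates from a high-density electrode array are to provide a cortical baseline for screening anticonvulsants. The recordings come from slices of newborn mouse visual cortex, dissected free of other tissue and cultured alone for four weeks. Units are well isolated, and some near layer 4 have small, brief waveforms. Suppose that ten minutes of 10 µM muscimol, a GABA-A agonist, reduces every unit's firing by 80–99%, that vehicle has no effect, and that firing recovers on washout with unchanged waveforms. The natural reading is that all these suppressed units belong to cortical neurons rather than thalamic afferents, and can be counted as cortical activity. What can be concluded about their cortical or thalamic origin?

Small, brief waveforms near layer 4 do make you think of thalamic axons, since that is where they terminate and dense arrays can pick up axonal spikes. So let's see whether muscimol separates the possibilities. In an intact animal, the argument would be that it silences local cell bodies while sparing spikes arriving from the thalamus. But GABA-A receptors can also affect axonal excitability, and a drug that reached the thalamic cell bodies would silence their axons too. Suppression alone isn't a perfect label of origin.

The vehicle result argues against a handling effect, and recovery with unchanged waveforms argues against the units having died or drifted away. Chloride gradients can make GABA excitatory in newborn tissue, but these slices have matured for four weeks, and the firing you describe goes down anyway.

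Now, what could actually supply a thalamic spike here? The cortex was dissected free of other tissue, so there are no thalamic cell bodies in the dish. Any thalamic axons present at birth were cut off from those cell bodies, and severed axons degenerate over days. They would not still be firing after four weeks, and with the slices cultured alone, nothing could grow in to replace them. That removes the alternative regardless of where muscimol acts.

The small, brief waveforms could come from fast-spiking interneurons or from axons of neurons within the slice. We can't tell which from shape and suppression alone, but both are cortical. Likewise, muscimol could be quieting any given unit directly or by removing its excitatory drive, and neither changes where it came from.

So the units are cortical, and it is the isolated, long-term culture that establishes this, while muscimol shows that their firing is reversibly suppressed by GABA-A activation. Go ahead and count them as cortical activity in your baseline, with no further test of origin.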